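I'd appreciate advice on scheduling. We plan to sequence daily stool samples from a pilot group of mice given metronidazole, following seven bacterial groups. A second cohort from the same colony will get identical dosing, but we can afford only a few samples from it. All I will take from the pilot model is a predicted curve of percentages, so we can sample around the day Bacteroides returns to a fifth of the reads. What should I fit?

Fit the usual log-ratio Lotka-Volterra model. I would ask for total loads if you meant to interpret its growth rates, since those can be unreliable when bacterial numbers rise and fall sharply. Your schedule depends only on predicted percentages, however. In small mouse gut models like yours, log-ratios forecast those better than absolute abundances do, even with a changing load.

Pick a denominator group that appears in every sample and moves least on the log scale. Add a small pseudocount to handle zeros, and calculate the log-ratio of each remaining group to that denominator. Regress the day-to-day changes on an intercept, the seven proportions and a metronidazole indicator, using a ridge penalty.

Tune the penalty by withholding one pilot mouse at a time and predicting its trajectory. Note how many days early or late those predictions cross your threshold, as that tells you how wide a sampling window to allow.

Then simulate from the second cohort's baseline composition, and book your collections around the day the Bacteroides curve climbs back through 20%.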